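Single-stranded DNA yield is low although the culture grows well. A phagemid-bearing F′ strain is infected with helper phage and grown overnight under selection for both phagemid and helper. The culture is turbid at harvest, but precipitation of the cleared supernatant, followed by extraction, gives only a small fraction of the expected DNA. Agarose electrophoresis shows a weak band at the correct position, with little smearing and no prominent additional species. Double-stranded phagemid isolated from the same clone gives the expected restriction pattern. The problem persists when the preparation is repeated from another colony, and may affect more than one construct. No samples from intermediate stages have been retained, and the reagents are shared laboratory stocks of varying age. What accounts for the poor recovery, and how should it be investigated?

The likeliest cause is loss during phage precipitation or extraction, especially with old shared reagents, followed by poor helper infection. Turbidity does not prove that phage were produced, so the two cannot be separated without intermediate samples. The clean band and correct digest argue against degradation or rearrangement.

1. Precipitation may be incomplete, or the pellet lost. Prepare fresh 20% PEG 8000 with 2.5 M NaCl, add one volume to four of supernatant, chill for an hour and spin at 12,000 × g for 20 minutes. Rinse the tube wall when resuspending, because phage often form a film there.
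2. Extraction may be losing the DNA. Use fresh phenol buffered to pH 8, since acidic phenol removes DNA from the aqueous phase, and add glycogen to the ethanol precipitation. With columns, use a protocol intended for M13.
3. Infection may be poor because of weak helper or loss of the F′, with deteriorated antibiotic allowing uninfected cells to grow. Titre the helper, restreak under F′ selection and replace the antibiotics. Infect at 37 °C and an OD600 of about 0.6 with 3 to 5 phage per cell, and allow an hour before selecting for helper.
4. The culture may have been infected too early or diluted afterwards. With DH12S and M13KO7, yield can follow the number of cells initially infected, however well they grow later, so infect at the final volume. This does not hold everywhere, so check by comparing early with late infection, and diluted with undiluted cultures, on a small scale.
5. Aeration may be limiting. Use 2×YT in baffled flasks no more than one-fifth full, shaken at 250 rpm.

The quickest test is one repeat alongside a known good phagemid, retaining the cleared supernatant, PEG supernatant and resuspended pellet. Heat equivalent fractions with SDS at 65 °C and run them on a gel beside the final DNA. Also titre the phage fractions as phagemid transducing units, expecting roughly 10^11 per mL or more in the cleared supernatant.

A low starting titre indicates a production problem. Phage remaining in the PEG supernatant implicate precipitation, while a rich pellet giving little DNA implicates extraction. If only the control performs well, suspect the construct and try growth at 30 °C, another host or a larger culture.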